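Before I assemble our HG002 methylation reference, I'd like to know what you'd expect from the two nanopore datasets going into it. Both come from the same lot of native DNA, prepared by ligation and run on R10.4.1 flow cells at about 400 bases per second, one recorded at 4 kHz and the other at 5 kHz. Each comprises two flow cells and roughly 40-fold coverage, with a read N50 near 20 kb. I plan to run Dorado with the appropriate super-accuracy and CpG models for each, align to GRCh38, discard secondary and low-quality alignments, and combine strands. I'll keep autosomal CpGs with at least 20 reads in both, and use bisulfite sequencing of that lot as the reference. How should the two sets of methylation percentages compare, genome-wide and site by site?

Let's write down what differs between these datasets. The DNA lot, pore and speed are shared, so we are left with the sampling rate, the models and the particular molecules sequenced.

At 400 bases per second, 4 kHz gives us about 10 measurements per base and 5 kHz gives 12.5. Could that loss distort methylation calls? A methyl group alters the current over several successive positions in the pore, so we have dozens of informative measurements either way, and each model is trained for its own rate. To make the datasets incomparable, we would need systematic errors of many percentage points. We would more plausibly get a point or two from model calibration, with larger differences in a few awkward sequence contexts. If the models report 5hmC separately, we add it to 5mC to match bisulfite, though there should be little in this cell line.

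Now let's size the sampling noise. At a half-methylated CpG with 40 reads, each estimate has a standard deviation of about 8 points, so their difference has one of about 11. At 90% methylation, that difference has a standard deviation near 7, and at our 20-read floor both figures grow by about 40%. We would see that scatter between two runs at the same rate, and it should outweigh the effect of sampling frequency at most sites.

So we expect close agreement. As rough estimates, the genome-wide means should lie within one or two percentage points, and the per-site correlation should be around 0.9 to 0.95, with typical differences of 5 to 10 points. Agreement will be tightest at nearly unmethylated or fully methylated sites and loosest at intermediate ones. Both should track bisulfite similarly, perhaps with a slight edge for 5 kHz, and we can reasonably combine them by pooling read counts at each CpG.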